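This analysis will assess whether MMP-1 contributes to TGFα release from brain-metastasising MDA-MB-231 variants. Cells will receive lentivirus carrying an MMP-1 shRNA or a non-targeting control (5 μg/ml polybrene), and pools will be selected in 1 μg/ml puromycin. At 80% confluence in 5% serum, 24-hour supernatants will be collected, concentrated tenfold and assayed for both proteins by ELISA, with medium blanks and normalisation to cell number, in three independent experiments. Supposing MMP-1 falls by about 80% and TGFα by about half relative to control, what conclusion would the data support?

I start with what the ELISA sees, which is soluble TGFα accumulated over 24 hours, reflecting synthesis, shedding and uptake. Could serum or cell loss produce the difference? Blanks and cell normalisation address those, and a shared serum background would tend to shrink the difference. Both pools also experience virus, polybrene and puromycin.

If MMP-1 played no part, I would expect similar TGFα in both pools, unless the hairpin independently lowered it. A non-targeting control cannot exclude that, and repeating the same hairpin would repeat the error. But it would have to halve this particular protein's output by chance. That is possible, though I find it less likely than a consequence of the confirmed knockdown.

I also wonder whether MMP-1 does the cutting itself. ADAM17 is the usual TGFα sheddase, and the MMP-1 ELISA may count inactive proenzyme, so an indirect effect is quite plausible.

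I would conclude that the data support MMP-1 contributing to TGFα release, measured as soluble TGFα in the medium, without establishing direct cleavage. A second hairpin or rescue would strengthen the attribution, and TGFα mRNA and cell-associated protein would distinguish reduced production from reduced shedding.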